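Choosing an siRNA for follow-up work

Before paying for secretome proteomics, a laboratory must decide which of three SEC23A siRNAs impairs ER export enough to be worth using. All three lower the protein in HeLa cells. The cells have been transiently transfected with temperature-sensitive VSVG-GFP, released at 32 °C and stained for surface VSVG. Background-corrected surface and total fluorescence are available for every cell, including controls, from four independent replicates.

Transient transfection gives each cell a different cargo load. SEC23B probably covers modest loads, so expect roughly 10% inhibition there and 30% in bright cells. Averaging or capping expression could therefore disqualify a working siRNA.

Keep healthy bright cells. Within each replicate, call the top fifth of control total fluorescence high, halve the remainder, and apply those boundaries throughout. Report each class's inhibition as 100 × (1 − R), where R is median knockdown surface/total divided by the control median. Choose using the high class. These sizes rest on limited evidence, so check that your choice survives shifting the cutoff.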